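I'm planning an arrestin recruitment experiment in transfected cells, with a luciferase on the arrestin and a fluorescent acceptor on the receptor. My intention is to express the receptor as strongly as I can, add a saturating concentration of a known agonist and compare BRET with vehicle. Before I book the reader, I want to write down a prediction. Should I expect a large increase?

I can't count on one. More receptor can mean more arrestin recruited before I add anything, which hides the agonist's effect. Human P2Y1-Venus does this with β-arrestin 2-RLuc in HEK293T cells: high expression gives a raised baseline and no detectable ADP response, and less receptor brings the response out. For another pairing, it is a risk I need to check.

My prediction therefore depends on how vehicle compares with cells carrying tagged arrestin alone. If the agonist gives a good rise, I keep my conditions. If it is flat on a raised baseline, I repeat with the original receptor plasmid amount, a tenth and a hundredth. Arrestin plasmid stays fixed, donor luminescence should stay constant, and every level gets vehicle, agonist and inverse agonist.

A high baseline that drops with inverse agonist, together with an agonist response at lower expression, would show masking. A low baseline and no response at any level would point toward no recruitment, or recruitment I can't detect.

I'll include arrestin-only wells from the first plate and let them guide the next transfection.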